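The bridges between germ cells in a fetal mouse ovary are about a micrometre wide, and acquire the protein TEX14 only gradually. Staining for it misses many young bridges, so maturation masquerades as increasing connectivity. Any count that relies on one molecular feature can confuse a change of state with a change of amount.

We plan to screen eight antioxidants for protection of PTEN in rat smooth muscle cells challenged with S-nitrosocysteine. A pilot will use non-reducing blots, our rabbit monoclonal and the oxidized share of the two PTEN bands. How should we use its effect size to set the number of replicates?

That calculation inherits any blindness in the pilot. The monoclonal stands where TEX14 staining does, and oxidized PTEN where the young bridges do: S-nitrosocysteine can produce a poorly detected form, probably by hiding the epitope. The ratio would shrink the effect and leave little apparent oxidation to prevent. Bridges can be recounted with an earlier marker, but here we can convert the hidden form back.

1. Divide each pilot SDS lysate among vehicle, 20 mM DTT and 20 mM ascorbate. Keep dark for 30 minutes at 25°C.
2. Quench with non-reducing buffer containing 100 mM maleimide, and run on one gel.
3. Normalize the reduced band to total protein, and calculate its loss relative to unchallenged cells.
4. Confirm that DTT restores it and ascorbate does not, as expected for a disulfide.
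5. Set replicate numbers from the size and variability of that loss.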